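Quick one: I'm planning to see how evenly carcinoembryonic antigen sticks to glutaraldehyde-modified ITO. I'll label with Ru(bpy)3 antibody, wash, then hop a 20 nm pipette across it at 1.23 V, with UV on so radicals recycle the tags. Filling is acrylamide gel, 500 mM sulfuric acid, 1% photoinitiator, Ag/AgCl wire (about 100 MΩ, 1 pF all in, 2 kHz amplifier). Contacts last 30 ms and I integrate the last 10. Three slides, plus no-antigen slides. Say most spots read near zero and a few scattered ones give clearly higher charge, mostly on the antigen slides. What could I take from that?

Each landing makes a tiny electrochemical cell. A tag inside it is oxidised at 1.23 V, reduced by radicals and oxidised again, so it passes charge throughout the contact. Landing also produces a charging pulse, which would matter if it lasted into your integration window. However, 100 MΩ times 1 pF is about 0.1 ms, and your amplifier responds on a similar timescale. You wait 20 ms, roughly 200 time constants, so the pulse will be long gone.

Since the high spots turn up mostly on antigen slides, you could reasonably read them as labelled antigen, with the no-antigen slides giving your rate of nonspecific hits. Detectable antigen would then be sparse, occupying a small fraction of the sites sampled. A 20 nm footprint only fits about one to a few antibodies, so even a uniform, random coating at low coverage gives mostly zeros and occasional hits. To put a number on evenness, compare hit fractions between regions and across the three slides. Scatter consistent with chance would indicate even attachment at that scale, while clusters would indicate patchiness.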